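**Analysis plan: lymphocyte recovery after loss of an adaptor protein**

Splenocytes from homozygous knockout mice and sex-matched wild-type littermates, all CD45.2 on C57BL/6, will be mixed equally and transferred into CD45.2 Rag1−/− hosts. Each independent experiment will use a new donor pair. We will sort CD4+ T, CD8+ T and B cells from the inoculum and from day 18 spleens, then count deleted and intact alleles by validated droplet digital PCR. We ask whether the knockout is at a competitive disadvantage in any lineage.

**Choice of reference.** When donors are distinguished by CD45.1 and CD45.2, congenic background alone can put CD45.1 CD8+ cells severalfold ahead in these hosts. Such designs need a wild-type versus wild-type group to establish the baseline. Here, both donors are CD45.2 littermates, identified by the targeted allele itself. There is no congenic difference between them, so we will use the ordinary comparison with input.

**Procedure.**

1. We will check sort purity and run DNA from each donor alone, along with no-template wells. Samples that fail preset quality limits will be rerun or excluded before ratios are examined.
2. For each sample, we will calculate R as the concentration of deleted alleles divided by that of intact alleles. Both donors are homozygous, so R estimates the ratio of knockout to wild-type cells. The hosts supply no mature T or B cells.
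3. For each recipient and lineage, we will calculate L = log2(R at harvest/R at input). The input value will come from that same lineage, because donor spleens may differ in composition.
4. We will average L within each experiment, since its recipients share donors. We will then report the mean across experiments with a 95% t interval.
5. We will test each lineage's mean against zero, applying the Holm adjustment for three tests. Raising 2 to the mean and its confidence limits will express the result as relative recovery.
6. We will report absolute cell numbers alongside ratios. Any claim about expansion will also require measurements of division and death.

**Interpretation.** A mean reliably below zero will be read as a competitive disadvantage of the knockout, including when only CD8+ cells are affected. If an interval spans zero, we will report no detectable effect in this assay and state how large an effect remains plausible. Conclusions will apply to the spleen at day 18.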